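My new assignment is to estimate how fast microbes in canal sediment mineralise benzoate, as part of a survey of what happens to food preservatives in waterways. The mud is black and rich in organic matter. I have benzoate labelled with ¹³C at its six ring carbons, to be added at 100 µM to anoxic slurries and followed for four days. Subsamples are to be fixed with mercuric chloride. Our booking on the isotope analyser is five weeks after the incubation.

Those five weeks bother me. The early vials will hold nearly 600 µM of organic ¹³C, and I cannot assume that mercury stops every cell. If survivors respired a twentieth of it, I would see 30 µM that the incubation never produced. That would lower my slope in an early vial and raise it in a late one. Mud like this may bind mercury, although how often fixation fails, and why, is unsettled. An autoclaved control would look clean either way.

What I need most is a record of how much benzoate had gone at the moment of sampling. So at each time, zero included, I will draw 5 ml, replace it with nitrogen, and put 2 ml directly into the −20 °C freezer without poison. The remaining 3 ml goes into a gas-tight, nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride. I will filter both portions at 0.2 µm, refrigerate the vials and arrange mercury waste disposal.

The frozen portions will give me labelled and unlabelled benzoate by gas chromatography–mass spectrometry, with standards matched to the canal's salinity. Each vial gets 50 µl of 20% phosphoric acid before I measure ¹²CO₂ and ¹³CO₂. Its excess ¹³C, E, is the dissolved inorganic carbon concentration times the difference between measured and natural ¹³C atom fractions.

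Then comes the deciding test. E should start near zero and never exceed 6 × (initial − remaining labelled benzoate). I use six because the seventh carbon is unlabelled. Any vial over that ceiling by more than the combined measurement error gets excluded and reported. Biomass and fermentation products also take carbon, so passing will not rule out a small failure.

I will regress the accepted values against time, allow for withdrawals, headspace CO₂ and slurry dilution, and divide by the labelled share of the benzoate.

Before any of this, I should test my dose by spiking fixed water from a live slurry and reading vials immediately and after five weeks. If E climbs, I need better fixation or an earlier booking.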